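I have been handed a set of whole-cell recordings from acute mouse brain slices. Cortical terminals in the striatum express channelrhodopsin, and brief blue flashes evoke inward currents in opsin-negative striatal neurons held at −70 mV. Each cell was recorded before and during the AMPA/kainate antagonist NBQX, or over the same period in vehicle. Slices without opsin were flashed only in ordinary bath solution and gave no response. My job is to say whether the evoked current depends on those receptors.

These are slices, so the response is recorded with no eyes or arousal system attached. That matters when I ask whether the opsin-free tissue also needed the antagonist.

I would insist on that for locomotion in an awake mouse. A drug that lowers activity can change how an animal reacts to visible flashes, so controls that ignore light when drug-free may move when dosed. Their movement could pass for an optogenetic effect that had survived blockade. Here there is no animal to rouse, and I am measuring a synaptic current milliseconds after a flash. The existing opsin-free recordings serve their purpose.

I will therefore use the ordinary within-cell comparison. First I will check that series resistance stayed stable. Then I will average sweeps from baseline and from the period after the drug has equilibrated, measure each peak against the pre-flash holding current, and calculate the change. I will compare those changes with the vehicle recordings to allow for rundown, accounting for cells from the same mouse. A clearly larger reduction in NBQX will support dependence on these receptors.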